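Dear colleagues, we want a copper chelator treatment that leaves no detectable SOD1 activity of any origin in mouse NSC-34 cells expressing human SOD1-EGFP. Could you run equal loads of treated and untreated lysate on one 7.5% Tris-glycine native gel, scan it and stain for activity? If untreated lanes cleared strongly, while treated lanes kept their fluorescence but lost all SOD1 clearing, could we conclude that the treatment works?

Thanks for the details. Your lanes will contain two enzymes that one stain detects, and when such enzymes travel together, the work of one gets attributed to the other. That can happen here: SOD1-EGFP runs so near mouse SOD1 that we use tdTomato fusions when someone needs the fusion's own activity.

To mislead you, though, the overlap would have to affect a conclusion about which enzyme did how much. You are asking whether any activity remains at all. Two activities in one place add together and cannot cancel, so a region without clearing puts both below the detection limit.

So yes, that result would show that the treatment leaves no SOD1 activity detectable in these lysates. Send the EGFP samples, and we'll run them as requested.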